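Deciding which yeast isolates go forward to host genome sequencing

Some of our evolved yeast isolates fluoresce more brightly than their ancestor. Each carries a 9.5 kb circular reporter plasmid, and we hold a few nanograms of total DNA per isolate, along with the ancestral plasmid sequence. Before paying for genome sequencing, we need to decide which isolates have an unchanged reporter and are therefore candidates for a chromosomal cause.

Calling a reporter unchanged requires reading all of it. Outward-facing primers would make about 50 bases look ancestral regardless of their true sequence.

1. Design nonoverlapping, inward-facing primers spanning about 130 bp of unique sequence. With PrimeSTAR GXL, the whole circle plus this span amplifies well despite competition from the short product.
2. Use GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and 1 ng DNA per 10 µL. Keep to this enzyme, since others are untested.
3. Apply 98°C for 30 seconds, then 30 rounds of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
4. Sequence the upper band from a 0.7% gel, because it carries both sites internally.
5. Assemble, trim terminal oligos and merge the repeated ends. Judge each site from reads passing its primer's 5′ end, which identifies the internal copy.
6. Advance isolates with ancestral sequence and no unexplained depth steps outside the overlap. Check doubtful primer sites by a separate flanking PCR, since variant recovery there remains unproven.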